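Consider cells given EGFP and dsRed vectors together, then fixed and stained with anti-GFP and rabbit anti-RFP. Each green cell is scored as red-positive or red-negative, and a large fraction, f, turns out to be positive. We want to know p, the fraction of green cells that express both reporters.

Equating p with f assumes that only dsRed produces red staining. Yet some rabbit anti-RFP antibodies bind EGFP too. This is thinly documented, so it must be measured for the antibody in use.

Green cells fall into two classes. A fraction p contains dsRed and, assuming complete detection, always scores red. The remaining 1 − p lacks dsRed but scores red with probability c. Adding these contributions gives

f = p + (1 − p)c,

which rearranges to

p = (f − c)/(1 − c).

Red-only cells enter neither equation and therefore provide no check.

Everything depends on c. Obtain it as the fraction scored red in an EGFP-only sample with comparable EGFP levels and the same antibodies, imaging and thresholds. Hypothetically, f = 0.95 means p = 0.95 if c = 0, but p = 0.5 if c = 0.9.

As c approaches one, f approaches one for any p, and the correction becomes unstable. You must then restain with a validated antibody or read native dsRed in spare samples. Even near-total overlap cannot establish co-expression while c is unknown.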